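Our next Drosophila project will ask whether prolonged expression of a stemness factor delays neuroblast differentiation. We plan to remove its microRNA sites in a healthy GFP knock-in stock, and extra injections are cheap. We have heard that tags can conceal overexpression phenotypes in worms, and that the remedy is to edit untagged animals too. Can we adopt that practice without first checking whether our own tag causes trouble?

Yes. In C. elegans, C-terminal GFP on LIN-28 leaves animals looking healthy yet conceals the developmental delay caused by moderate overexpression. Your fly fusion may or may not behave that way, but a tag cannot conceal anything in a line that lacks it.

1. Make the identical deletion in tagged and untagged flies, and keep both parents, so that each mutant has its own control.
2. Divide mutant fluorescence by tagged-parent fluorescence in neuroblasts of the same stage. This measures how far the fusion is derepressed.
3. Score differentiation blind in the untagged mutant and its parent. This step matters most, because it tests the effect of the native protein.
4. Confirm by RT-qPCR that the deletion changes mRNA similarly in both backgrounds, since fluorescence reports only on the fusion.
5. Compare a direct target of the factor, if you have one, between the parents. Even a shift below twofold can signal lost activity in a healthy stock.

Since injections are cheap, order both sets now and let the untagged flies decide whether differentiation is delayed.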